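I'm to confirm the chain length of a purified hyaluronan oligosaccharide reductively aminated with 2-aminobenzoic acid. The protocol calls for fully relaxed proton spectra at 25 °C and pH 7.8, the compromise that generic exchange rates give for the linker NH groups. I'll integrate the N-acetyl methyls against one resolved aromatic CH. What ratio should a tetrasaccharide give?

That pH comes from rates for other compounds, and such estimates make an unfamiliar molecule seem more ordinary than it is. Indeed, the reported optimum for seeing both linker NH protons in this tetrasaccharide is 9.4. Collecting their restraints would call for a screen to about pH 10 and a shift comparison with pH 6.

But the misjudgement can only hurt a measurement that uses exchanging protons. The aniline NH may well be broad in my tube, yet everything I'm integrating is bound to carbon. Two acetyl groups supply six protons, and the aromatic position supplies one. I'll run at pH 7.8 as written and expect 6:1, against 9:1 for a hexasaccharide.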